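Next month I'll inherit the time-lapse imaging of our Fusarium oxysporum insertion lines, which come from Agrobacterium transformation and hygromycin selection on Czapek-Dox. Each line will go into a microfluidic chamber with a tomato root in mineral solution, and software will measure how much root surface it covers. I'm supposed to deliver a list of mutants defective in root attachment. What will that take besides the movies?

The software will report low coverage both for a fungus that can't attach and for one that can't grow. I might dismiss nutritional defects because the lines came off minimal agar, but that selection recovers some mutants that hardly grow there once alone. Using a microscope doesn't change what is in the collection.

So I need plates alongside the movies. For the parent and every low-coverage line, I'll start a single-spore culture on rich medium and make sure it is free of bacteria. Washed conidia at 10^7/ml will go down as widely spaced 2 μl spots on potato dextrose agar and on Czapek-Dox with nothing added. I'll photograph and measure the colonies after seven days at 25°C.

If a line is slow on both, I'll allow for its biomass when scoring coverage. If it fails only on minimal agar, my first attempt at rescue will be amino acids, vitamins and nucleobases, or swapping nitrate for ammonium, and I'll see whether coverage returns with growth. Lines that grow like the parent but leave the root bare will be my attachment candidates for complementation.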